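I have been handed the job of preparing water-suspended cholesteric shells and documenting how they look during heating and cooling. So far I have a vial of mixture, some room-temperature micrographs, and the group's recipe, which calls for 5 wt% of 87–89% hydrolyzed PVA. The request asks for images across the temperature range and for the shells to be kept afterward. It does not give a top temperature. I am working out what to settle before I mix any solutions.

I need the clearing onset, Tc, first, and then a decision on whether we must cross it. That decides the stabilizer. The group's PVA is fine for shells that stay cholesteric, but after clearing they can burst within seconds of cooling back, however sound they looked while hot. A higher molar mass would not help.

If we cross Tc, I will put 5 wt% of at least 98% hydrolyzed PVA in both aqueous phases, dissolved at 90–95 °C. I then give up most of the anchoring change. The 98% grade (13–23 kg/mol) leaves a few focal conic domains on the thin side, while 99+% (85–124 kg/mol) remains tangential up to clearing.

Survivors will have a long-lived, irregular fan texture. Any shells needed for uniform reflection must therefore be made and annealed as cholesterics and never cleared.

If the real aim is focal conic domains, I will choose an amphiphilic stabilizer and stop short of Tc. I will note the onset Tt of the tangential-to-normal switch and compare (Tt − Tc)/Tc in kelvin. I expect about −0.004 for partially hydrolyzed PVA, or 1.5 K below clearing, doubled with 6% hexanediol diacrylate. At 1 wt%, Pluronic F-108 should give about −0.02 (7 K below) and F-127 about −0.04 (14 K below). I will avoid Pluronics under about 10 kg/mol, which make unstable shells. With F-127, cooling before clearing reverses the switch, though uniformity takes annealing. A reactive mixture would let me photopolymerize either texture.

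Whichever route we take, a small sample goes through the entire program first, nearing Tc at about 0.3 K/min. I will count whole shells around each cycle and begin recording before cooling. Strongly birefringent islands would warn of rupture, whereas even brightening would reassure me. If shells break, I raise the hydrolysis before touching the ramp.

I need that check because the survival evidence is qualitative, covers one family of short-pitch mixtures, and does not establish repeated cycling. Other liquid crystals or 1 wt% PVA may suffer less.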